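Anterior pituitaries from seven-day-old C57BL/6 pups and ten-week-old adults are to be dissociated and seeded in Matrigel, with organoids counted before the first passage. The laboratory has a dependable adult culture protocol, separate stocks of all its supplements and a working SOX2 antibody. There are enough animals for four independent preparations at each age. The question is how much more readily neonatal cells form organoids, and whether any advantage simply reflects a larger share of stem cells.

The expected count in a dome is Y = N × f × p, where N is cells seeded, f is the stem cell fraction and p is the chance that a stem cell forms an organoid. With equal seeding:

Y(pup)/Y(adult) = [f(pup)/f(adult)] × [p(pup)/p(adult)].

Because p depends on medium, a shared medium cancels from this ratio only if it affects both ages proportionally. Adult medium fails that condition. It suppresses neonatal outgrowth and pulls the ratio toward one, potentially hiding an advantage of tens of times. Pup cells may already make enough of some supplements, although that explanation is unproven. The design must therefore vary medium as well as age.

1. To release neonatal p, prepare supplemented serum-free DMEM/F12 with RSPO1, EGF, SB202190 and cholera toxin at established doses. All four are needed. Omit FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.
2. To hold f constant across media, divide every preparation between this and complete medium. Fix N at 10,000 per dome, and feed and count all domes on one schedule.
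3. Calculate the age ratio in each medium, treating the reduced one as primary. Test the age-by-medium interaction by two-way analysis with preparations matched across media.
4. A ratio also grows when its denominator shrinks, so verify that adult yield holds while neonatal yield rises.
5. Estimate f by SOX2 staining of each starting suspension, and report both Y/N and Y/(N × f). Expect stem cells to be a few times more frequent in pups, which accounts for only part of the gap.
6. Confirm that the counted organoids are SOX2-positive and hormone-negative.

Support for this recipe is limited to one laboratory and one neonatal age, so the ratios are approximate. If step 4 fails, remove factors individually, look for gains and losses against complete medium, and test the required factors together at both ages.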